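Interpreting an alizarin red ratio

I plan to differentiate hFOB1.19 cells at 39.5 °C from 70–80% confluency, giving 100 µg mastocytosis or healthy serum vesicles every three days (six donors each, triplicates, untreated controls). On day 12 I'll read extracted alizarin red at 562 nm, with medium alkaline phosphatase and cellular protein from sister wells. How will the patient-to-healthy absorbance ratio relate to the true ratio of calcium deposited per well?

Deposited calcium has to stay attached through fixation and washing, bind dye, and release that dye into the extract. Reading at 562 nm suits cetylpyridinium chloride extraction, and proportional losses along this route cancel in the ratio. Distortion would require something selective, such as heavily mineralised layers peeling off or remaining red after extraction, both of which you would see.

Some dye also binds cells and matrix, pulling the ratio towards one. As a rough illustration, background equal to a tenth of the healthy mineral signal turns a true 0.50 into 0.55. That is minor with clear mineralisation, and becomes serious only if the wells barely stain.

Patient vesicles might leave fewer cells, but fewer cells depositing less mineral is a real reduction in calcium per well, which the dye would report correctly. It matters only when attributing the change to impaired differentiation, where your sister-well protein and alkaline phosphatase will help.

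The absorbance ratio should therefore approximate the true ratio of calcium deposited per well. Subtract a stained, non-mineralising cell blank, keep readings in the linear range, and don't divide by protein for this particular comparison.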